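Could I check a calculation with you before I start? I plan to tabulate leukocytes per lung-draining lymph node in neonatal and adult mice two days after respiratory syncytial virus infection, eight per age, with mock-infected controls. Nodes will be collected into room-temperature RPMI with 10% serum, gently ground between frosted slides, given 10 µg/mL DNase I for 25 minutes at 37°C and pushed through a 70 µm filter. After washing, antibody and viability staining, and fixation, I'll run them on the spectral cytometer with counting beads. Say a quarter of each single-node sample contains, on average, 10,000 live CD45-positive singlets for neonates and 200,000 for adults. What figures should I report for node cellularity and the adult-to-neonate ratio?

A lymph node is mostly lymphocytes sitting loosely in a reticular mesh, so once the slides break the capsule, most of them simply spill out. DNase stops DNA from damaged cells from clumping the suspension, and the beads let you convert the events you acquire into the number of cells in the tube.

I do wonder whether grinding such tiny nodes loses more cells than a collagenase digestion would. Digestion mainly helps with cells anchored to the mesh. Stromal cells are CD45-negative and outside your count anyway, while dendritic cells and macrophages are a small share of the leukocytes, even in a responding node. Gentle grinding in serum-containing medium suits the lymphocytes that dominate the total. A fixed loss on the glass would weigh a little more on the neonates, but your samples differ twentyfold. Even if neonatal recovery were a fifth lower than adult recovery, the underlying difference would be sixteenfold, and creating the whole gap would mean losing 95% of the neonatal cells relative to adults. I would keep the preparation as it is.

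Taking your figures as the bead-derived counts for a quarter of each sample, you just multiply by four. For neonates, 10,000 × 4 gives **40,000 live leukocytes per node**. For adults, 200,000 × 4 gives **800,000 per node**. The **adult-to-neonate ratio is 20:1**, and it is the same before and after scaling because you sampled the same fraction at both ages.

I would head the column "live CD45-positive cells recovered per node", calculate it for each mouse, and give the mean and standard deviation for each group of eight. Put the mock-infected values alongside, since the 20:1 ratio includes the normal difference in node size with age, and the infected-to-mock ratio within each age will tell you how much the nodes expanded.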